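A dendrite's voltage spike shrinks under T-type calcium channel blockers, I read today. A smaller spike should open fewer calcium channels of other types, so the fall in calcium probably overstates what T-type channels normally admit.

Then I read about streptomycin, given to leaves to stop chloroplast protein synthesis. It also slows removal of a protective pigment by an enzyme made outside the chloroplast, possibly as an indirect response to blocked repair. In both cases, the drug's effects extend past its label.

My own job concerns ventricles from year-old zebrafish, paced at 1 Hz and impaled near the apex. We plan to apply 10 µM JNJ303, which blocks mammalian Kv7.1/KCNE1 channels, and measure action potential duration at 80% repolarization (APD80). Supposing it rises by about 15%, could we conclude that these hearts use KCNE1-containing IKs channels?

APD80, like dendritic calcium, pools several currents, and I'd be awarding the whole change to one. That could give IKs a role it hasn't earned. My case is actually worse than the dendrite's, because the intended block hardly happens: JNJ303's IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM. The prolongation is probably off-target, through something still unknown.

Before crediting IKs, I'd need APD80 − APD25 to lengthen, and a stronger effect with IKr already blocked by 10 µM E4031. JNJ303 detectably does neither. With APD80 alone, I'll report a prolongation that cannot be assigned to IKs, and infer nothing about KCNE1.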